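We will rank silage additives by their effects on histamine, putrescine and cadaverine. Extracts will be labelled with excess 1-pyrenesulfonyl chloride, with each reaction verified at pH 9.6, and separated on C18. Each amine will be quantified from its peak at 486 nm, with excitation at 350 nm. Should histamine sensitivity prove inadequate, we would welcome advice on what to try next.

Acidic silage might be expected to suppress labelling, but your pH check covers that. Look instead at the assumption that a reaction yields one product per compound. Where it yields other forms, the expected one runs low. Hot thiolate, used to unmask two sulfurs on linked rings, can likewise divert material into an easily misidentified product with only one.

Here labelling divides histamine's signal, so you might wrongly decide that it barely forms a fluorescent excimer and abandon the detector.

It does form one, but unlike the linear amines it can give three widely separated peaks of the same doubly labelled mass. Before changing methods, run histamine alone against a reagent blank and locate every peak that scales with concentration. Resolve the one just behind cadaverine to at least 1.5, or it may inflate that result. Then sum histamine's areas in standards and extracts, expecting a total response still only about a sixth of putrescine's in pure standards, and possibly a different ratio in silage.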